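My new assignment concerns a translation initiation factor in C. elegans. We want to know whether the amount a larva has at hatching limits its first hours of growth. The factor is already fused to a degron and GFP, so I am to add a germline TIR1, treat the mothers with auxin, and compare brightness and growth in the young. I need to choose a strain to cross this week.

Most people would grab any germline driver, perhaps gld-1p. Yet for RPS-26, a gld-1p line leaves hatchlings undepleted, while sun-1p::TIR1 lowers their levels and slows early growth. My factor may differ, so that makes sun-1p my best first try, without any guarantee.

I will give mothers 250 µM IAA for 24 hours from L4 and hatch their embryos off auxin, with untreated same-strain mothers as controls. RPS-26 drops by only around a tenth, so I need GFP per pixel from many newborns. I will cross in sun-1p and verify depletion before judging growth.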